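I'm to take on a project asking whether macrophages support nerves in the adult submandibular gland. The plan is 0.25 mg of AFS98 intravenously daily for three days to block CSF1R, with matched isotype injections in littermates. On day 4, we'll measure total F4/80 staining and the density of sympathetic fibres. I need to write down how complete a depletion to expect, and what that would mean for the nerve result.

Most people would worry that repeated handling affects sympathetic nerves, but the controls get the same injections.

What bothers me is treating a mixed population as one thing. Its members may all require a signal during development, yet differ in whether they can manage without it for three days. The total will mainly report on the majority.

The majority here are CD11c+CD206− cells beside the epithelium, so I expect F4/80 staining to drop substantially. But the macrophages near nerves are the rarer CD206+ ones. If they remain, normal fibres could persuade me that nerves don't need macrophages, when I had hardly disturbed their neighbours.

My prediction is marked CD11c+ loss with possible CD206+ sparing. This schedule can spare them, but results are mixed across labs, with heavy loss possible after 3 mg in total intraperitoneally, and the cause of the difference is untested. I'll check a few treated and control mice first, counting both subsets per gland and staining for F4/80 and CD163 around nerves. If CD206+ cells persist, I'll report that this regimen leaves their role untested.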